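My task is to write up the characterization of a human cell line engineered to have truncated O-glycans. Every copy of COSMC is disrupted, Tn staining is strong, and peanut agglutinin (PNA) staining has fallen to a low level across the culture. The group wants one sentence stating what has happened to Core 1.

Most people would trust the genotype and write "Core 1 is absent." I cannot yet, because the presumed pseudogene COSMC2 appears to be a weak backup chaperone for C1GALT1, so the dim staining may be real. The evidence is limited, and I should check our cells. After neuraminidase treatment, I will compare their PNA signal with a C1GALT1 knockout of the same line at matched, sensitive settings. Staining above that control probably represents Core 1. Until I have that comparison, my sentence will say "strongly reduced" and mention possible COSMC2 support.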